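How often does "no effect" just mean "never got there"? I've been reading that Vibrio natriegens mutants unable to make a cell wall precursor can't be obtained by adding it to the medium, although that works in E. coli. Possibly the compound never enters.

Then there are culture inserts, whose fine pores can hide lipid transfer between cells that direct addition of donor medium reveals. Large carriers may be held back. Both failures could come down to a membrane between supply and recipient.

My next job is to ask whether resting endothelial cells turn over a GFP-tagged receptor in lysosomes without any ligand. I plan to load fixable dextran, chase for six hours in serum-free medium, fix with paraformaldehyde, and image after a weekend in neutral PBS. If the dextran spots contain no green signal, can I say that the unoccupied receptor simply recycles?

I too have a membrane between what I add and what should respond, so failed passage could give me a false negative. My supply is buffer, and my recipient is GFP dimmed by lysosomal acid. I could overlook a whole turnover route. Those other problems call for bypassing the barrier, but my cells are fixed, so I can perforate it.

I couldn't claim recycling, or degradation either. Fixation and neutral storage don't exclude hidden GFP, though lingering acidity remains a hypothesis. I'll put matched dishes in neutral PBS with and without 0.25 mg/mL saponin for 20 minutes at room temperature, then image the dextran spots identically. If both stay dark, I'll write "not detected" and try receptor antibodies and lysosomal protease inhibitors.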